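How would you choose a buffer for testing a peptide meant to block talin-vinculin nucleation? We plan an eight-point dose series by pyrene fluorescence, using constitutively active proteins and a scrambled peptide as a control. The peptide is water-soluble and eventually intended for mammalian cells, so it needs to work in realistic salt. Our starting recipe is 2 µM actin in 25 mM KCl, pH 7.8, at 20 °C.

Best answer: Consider how much of the recipe would still be unrealistic once the salt was fixed. Reactions respond to their conditions jointly, and taking only the unfavourable part of a native environment can stop a process that runs well with the other parts present.

For your proteins, salt is the unfavourable part, probably because it screens charges. Warmth and lower pH encourage actin assembly, which may compensate. Without them, nucleation weakens at 50 mM KCl and disappears by 75 mM. Your peptide would have nothing to inhibit, and a good blocker could give a flat dose curve.

So don't raise the salt by itself, which makes a working complex appear inactive. Use 100 mM KCl, 37 °C and pH 7.0 together, where stimulation is strong, with 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT. Set the pH at 37 °C, since Tris falls about 0.03 units per degree of warming. Before adding peptide, confirm that the complex clearly outpaces actin alone. Keep a peptide-free run in your original low-salt recipe too, so that you can recognise a bad protein batch.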